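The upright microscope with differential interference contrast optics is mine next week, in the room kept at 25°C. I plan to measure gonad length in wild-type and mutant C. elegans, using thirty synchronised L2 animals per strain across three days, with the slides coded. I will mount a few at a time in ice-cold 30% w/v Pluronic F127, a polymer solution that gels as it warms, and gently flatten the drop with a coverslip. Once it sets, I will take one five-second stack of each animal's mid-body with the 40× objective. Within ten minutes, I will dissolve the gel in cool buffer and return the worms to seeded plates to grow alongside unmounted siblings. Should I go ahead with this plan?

A shorter gonad in the mutant could come from the mount if the gel drew more water from one strain than the other. Thirty percent sounds concentrated, but F127 has a molecular weight near 12,600, so 300 grams per litre is only about 24 millimolar. Concentrated polymers pull water harder than their molarity suggests, yet your animals have a cuticle and spend under ten minutes in the gel. Even a three percent loss of volume, spread evenly, would alter length by only one percent. Gentle flattening should likewise do little to larvae this thin.

The cold could matter if it injured the worms or delayed their development. However, a small drop on glass warms quickly, and at this concentration it sets well below 25°C, so the chill is brief and your room keeps the gel firm. Gonad growth takes hours, leaving no time for a developmental response before the image is taken. Any later harm would show against the unmounted siblings.

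Poor images could blur a real difference, particularly as DIC relies on polarised light. The set gel is clear, though, and its micelles pack into a cubic arrangement that is optically isotropic, so it should preserve the contrast. The head may twitch, but you only need the mid-body held for five seconds. An L2 gonad spans tens of micrometres to roughly a hundred, so both tips should fit in a 40× field, and the stack will catch them at different depths.

Finally, one slightly older batch could pass for a strain difference. Synchronising and repeating across three days makes such an accident unlikely to recur in the same direction, while coding keeps expectation out of where you place the tips. Thirty animals per strain gives you a good chance of detecting a difference of about three quarters of a standard deviation.

I am fairly confident that none of these would materially distort your comparison, so go ahead as planned.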